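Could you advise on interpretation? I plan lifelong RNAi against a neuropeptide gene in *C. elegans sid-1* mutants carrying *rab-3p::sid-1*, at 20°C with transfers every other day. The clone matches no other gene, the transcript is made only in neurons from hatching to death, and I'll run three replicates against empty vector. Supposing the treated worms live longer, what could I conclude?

You could be asking a lot of that promoter, since you are trusting its specificity into old age. Markers often take in additional cells at stages nobody surveyed, and those cells' effects are then misassigned. Indeed, *rab-3* transgenes can become active in the intestine around adult day 5, so a lifespan effect in this strain ordinarily means neurons, gut or both.

For that confusion to arise, however, the gut must contain something for the RNAi to silence. Your transcript is confined to neurons throughout life, and your clone has no second target. An intestine that becomes sensitive to RNAi therefore has none of this message to lose.

Run the three replicates as planned. If the extension holds against empty vector, conclude that lowering this gene's expression in neurons lengthens life.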